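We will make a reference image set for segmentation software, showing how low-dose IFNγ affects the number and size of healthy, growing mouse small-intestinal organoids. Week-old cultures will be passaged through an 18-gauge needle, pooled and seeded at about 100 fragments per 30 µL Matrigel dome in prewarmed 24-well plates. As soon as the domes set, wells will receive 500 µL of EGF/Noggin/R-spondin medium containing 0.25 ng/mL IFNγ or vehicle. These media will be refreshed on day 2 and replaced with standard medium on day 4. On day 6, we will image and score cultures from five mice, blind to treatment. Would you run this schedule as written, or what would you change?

Your images are meant to show how healthy, growing organoids respond, so the state of the cells when they first meet IFNγ matters. Just after needle passage, they are torn fragments that still have to seal and rebuild a growing crypt. IFNγ can deplete Paneth cells and injure stem cells, and a small fragment has few of either to spare. Although 0.25 ng/mL is low, I would not assume that four days of it is mild when exposure begins during that repair.

Following this through to day 6, fragments that failed early would leave sparse domes and debris, with sizes measured only among survivors. Two days in standard medium cannot bring them back. Vehicle wells would reveal the loss, but could not separate failed establishment from an effect on growing organoids, and you might have few intact treated objects to segment.

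By day 2, most viable fragments should have closed and begun expanding, and you already change the medium then. Starting there shortens exposure and may soften the effect, but it preserves your recovery period and avoids extending the culture until crowding and shed cells obscure the outlines.

The rest worries me little. About 100 fragments per dome should give useful counts with manageable overlap, and prewarmed plates help the domes set quickly. Feeding every two days is adequate, while five mice and blind scoring are reasonable for comparing treatment with vehicle.

I would change the start of treatment. Seed into standard medium, give 0.25 ng/mL IFNγ or vehicle from day 2 to day 4, then return to standard medium and image on day 6. Heavy loss of fresh fragments is a risk I cannot be certain of at this dose, but I am fairly confident that the delay better serves your aim.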